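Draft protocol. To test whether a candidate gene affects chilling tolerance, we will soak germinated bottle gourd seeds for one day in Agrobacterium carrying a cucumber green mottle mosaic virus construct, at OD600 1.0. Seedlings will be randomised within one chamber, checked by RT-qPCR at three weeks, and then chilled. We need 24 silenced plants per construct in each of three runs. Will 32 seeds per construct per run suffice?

Comments. Uneven chamber temperature is the familiar objection, but randomising positions keeps it from favouring any construct.

The seed count assumes that a heavy, untested dose will succeed in most individuals. Yet output often climbs with dose only up to a point, after which unwanted effects take over. When bacteria deliver editing plasmids by mating, too many donors can kill recipients through repeated engagement, leaving fewer edited cells.

Your seeds are the recipients, exposed for a whole day, although the reason for their decline is unproven. At this density, expect only about eight silenced plants from 32. Each run would be underpowered, and a real effect on chilling tolerance could be missed.

The 1.0 that suits leaves is too high for soaking seeds. Bottle gourd does best near 0.4, where roughly nine in ten may be silenced. That estimate has little evidence behind it, so settle the rate before fixing the numbers.

1. Dilute to OD600 0.4 in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
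2. Soak a pilot batch for one day, without vacuum or surfactant.
3. Include an empty vector at the same density, and measure knockdown at three weeks.
4. Keep 32 seeds if the pilot comfortably exceeds three silenced plants per four seeds, and otherwise sow proportionately more.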